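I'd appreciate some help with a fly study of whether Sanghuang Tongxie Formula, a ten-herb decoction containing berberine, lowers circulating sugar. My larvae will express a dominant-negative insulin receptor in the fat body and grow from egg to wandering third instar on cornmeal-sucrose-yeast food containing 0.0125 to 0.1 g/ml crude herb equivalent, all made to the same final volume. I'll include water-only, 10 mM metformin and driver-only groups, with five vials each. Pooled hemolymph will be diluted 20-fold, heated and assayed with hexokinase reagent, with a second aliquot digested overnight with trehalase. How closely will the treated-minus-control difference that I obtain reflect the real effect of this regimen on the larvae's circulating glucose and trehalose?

The sugar starts in the food, which has the same base concentration in every group. A bitter decoction could reduce feeding enough to lower circulating sugar, but that would be a real effect of this regimen. It would matter for a claim about insulin signalling, without making your measured difference wrong. Collecting at wandering also roughly matches developmental stage if growth slows.

Once you bleed the larvae, endogenous trehalase can convert trehalose to glucose, and hemocytes can consume some. Prompt cold dilution and heating limit both, while the soluble sugars stay in the supernatant as protein precipitates. The undigested aliquot then gives free glucose, and the increase after digestion gives trehalose, at two glucose molecules each.

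Berberine could follow the sugars into the assay, and it absorbs near 340 nm, where you read NADH. However, it is poorly absorbed from the gut. Even assuming 10 µM in hemolymph, it would mimic only roughly 0.04 mM glucose, against trehalose in the millimolar to tens of millimolar range. That colour also cancels when you subtract matched aliquots. It could matter only for a very small change in free glucose, where a sample blank without enzyme would remove it.

Your treated-minus-control difference should therefore closely reflect the regimen's real effect at wandering, within ordinary assay error. Correct for dilution and halve the trehalase-released glucose to obtain molar trehalose. Expect free glucose, the much smaller pool, to be proportionally noisier.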